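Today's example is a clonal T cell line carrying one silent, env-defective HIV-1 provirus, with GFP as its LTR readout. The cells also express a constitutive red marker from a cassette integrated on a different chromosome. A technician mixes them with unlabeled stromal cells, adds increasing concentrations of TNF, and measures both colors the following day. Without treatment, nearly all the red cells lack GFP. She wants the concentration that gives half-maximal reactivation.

Ordinarily, we count red cells without green as latent. That reading can fail when the red cassette has been inserted between the tat/rev coding exons, because it can reduce Tat and Rev enough to cause the silence we are measuring. In that case, we would move it downstream of the second exons and accept losing Nef. Not every laboratory sees the effect, so with such a vector you should check tat/rev RNA against its parent.

Now look at where her cassette is. It sits on another chromosome, so it cannot interrupt the viral intron. And although latency falls with increasing inoculum, she has no infection levels to match, because every well contains the same clone.

The ordinary reading is therefore right. Gate on live red cells and calculate the fraction that are green. Plot that fraction against the logarithm of TNF concentration, fit a four-parameter logistic curve, and check that the doses reach both plateaus. Report the midpoint, with its uncertainty across independent repeats, as the half-maximal concentration for this clone.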